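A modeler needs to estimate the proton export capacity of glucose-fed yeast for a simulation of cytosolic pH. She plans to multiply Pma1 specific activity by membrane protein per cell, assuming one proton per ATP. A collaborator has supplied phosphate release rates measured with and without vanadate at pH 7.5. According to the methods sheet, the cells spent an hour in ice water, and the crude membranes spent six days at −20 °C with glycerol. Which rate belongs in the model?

Begin with what releases phosphate in a well. Let P be Pma1 activity in fresh membranes from fed cells, s the fraction surviving starvation, and f the fraction surviving frozen storage. Let B be background sensitive to both vanadate and oligomycin, and R be activity sensitive to neither. With mitochondrial ATPase blocked by azide, the rates are as follows.

Without inhibitor, T = sfP + B + R.

With 400 µM vanadate, V = R.

With 40 µM oligomycin, O = sfP + R.

The supplied difference, T − V, is therefore sfP + B. Since s is roughly 0.2 and f roughly 0.5 even with glycerol, about a tenth of P remains, possibly less. The difference can be essentially all B.

Removing B gives (T − V) − (T − O) = sfP. An oligomycin-resistant transporter breaks this identity because it stays in O and is counted as pump.

Dividing by 0.1 cannot recover P, because it magnifies the noise tenfold and relies on uncertain factors. The remedy is to make s and f equal one. The collaborator should harvest without starvation, reserve protein and gel portions before any freezing, and run all three conditions in replicate on preparation day.

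Yield in nmol is specific activity × mg protein × minutes. Thus 10 µg for 60 minutes at 30 °C gives 0.6 times the specific activity, or around 80 nmol for fresh, fed material and almost nothing after both losses. Standards should cover 0–100 nmol, including several below 10.

Stored samples need a pilot against that fresh positive control. A corrected rate within replicate scatter is undetectable and should not enter the model as zero. Longer incubation multiplies B too.

The values of s and f are poorly established beyond one lineage. Purification, −80 °C storage or assay near pH 6 may yield more, which fresh and thawed portions of one batch can test. The modeler should scale up the fresh, corrected P, noting that it describes capacity under assay conditions.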